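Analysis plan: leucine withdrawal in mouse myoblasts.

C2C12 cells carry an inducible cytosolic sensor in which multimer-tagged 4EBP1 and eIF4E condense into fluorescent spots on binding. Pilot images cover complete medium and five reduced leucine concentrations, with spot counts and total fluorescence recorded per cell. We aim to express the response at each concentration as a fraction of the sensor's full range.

The customary upper reference is fed cells expressing 4EBP1 T37A/T46A/S65A/T70A (4A), but this mutant forms additional spots upon mTORC1 inhibition, probably because other sites remain regulated. Using it would shrink the denominator and inflate every normalized response.

Our upper reference will therefore have all 4EBP1 serines and threonines converted to alanine. The lower reference will be the nonbinding Y54A/L59A mutant. Within matched fluorescence bins, we will calculate P, the percentage of cells exceeding ten spots, adjusting that cutoff to background. Each condition will contribute about 50 cells in each of three replicates.

Fractional response = (P of sample − P of lower reference) / (P of upper reference − P of lower reference).

The upper reference qualifies only if P is equally high under vehicle and Torin1. Treatment will start at 50 nM for 12 hours and be tuned on the wild-type sensor.

Evidence for this choice comes from one design in human cell lines, and findings elsewhere are mixed. We will therefore include 4A to measure its residual response in myoblasts.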